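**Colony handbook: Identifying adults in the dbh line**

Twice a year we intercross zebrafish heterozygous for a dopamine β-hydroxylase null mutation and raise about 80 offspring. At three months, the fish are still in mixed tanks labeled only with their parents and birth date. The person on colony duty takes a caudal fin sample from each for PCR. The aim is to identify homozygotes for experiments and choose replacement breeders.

1. **Use 0.08 mg/ml tricaine for the entire cohort, beginning with the first animal.** This step matters most. Adult homozygotes survive this concentration but frequently die after the ordinary 0.16 mg/ml. Appearance will not identify them, and lowering the dose after a casualty comes too late.

2. **Combine 10 ml of buffered 4 mg/ml stock with 490 ml of system water.** Label the bath so that nobody mistakes it for a mixing error.

3. **Immerse one fish at a time.** Take the sample once it cannot stay upright and ignores a light tail pinch, while its gill covers still beat evenly. Prompt clipping keeps exposure short.

4. **Give slow fish time, and never top up the bath.** Concentrations between the two doses are not known to be safe. Let a persistently responsive fish recover unclipped, and arrange an alternative with the veterinarian.

5. **Transfer directly to fresh system water.** Flush the gills if breathing weakens, and stay until swimming is normal. Inspect again later that day and the next morning to catch delayed trouble.

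6. **Genotype the dead as well as the living.** Compare deaths and recovery times across genotypes. Among N offspring, expect N/4 homozygotes with a standard deviation of √(3N/16), or about 20 ± 4 out of 80. They normally reach adulthood in these proportions, so selective losses after clipping suggest a procedural cause.

7. **Choose heterozygotes as replacement breeders.** Homozygotes sometimes die while mating or shortly afterward. If an experiment requires breeding them, keep spares, handle them little and check them after spawning.

The reduced dose is a working value from one laboratory's routine practice, and the mechanism is unknown, which is why step 6 matters. It sets no dose for larvae, longer surgery, other anesthetics or other mutants. Confirmed wild types can have the ordinary dose, and no problem has been reported in heterozygotes.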